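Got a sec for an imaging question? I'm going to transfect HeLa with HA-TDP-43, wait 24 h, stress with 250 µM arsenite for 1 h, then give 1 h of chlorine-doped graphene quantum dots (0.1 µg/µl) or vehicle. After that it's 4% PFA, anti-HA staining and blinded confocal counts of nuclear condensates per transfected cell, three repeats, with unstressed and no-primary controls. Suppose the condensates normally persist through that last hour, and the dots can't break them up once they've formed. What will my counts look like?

Your counts should be about the same with dots and vehicle, and both should sit above the unstressed controls. The condensates form during the arsenite hour, before the dots arrive, so if they persist and can't be broken up, they'll still be there at fixation.

I did wonder whether the dots could lower counts just by reducing HA-TDP-43 levels. But you've built up 24 hours' worth of a protein that turns over across many hours, so even stopping synthesis completely for that last hour would remove little. Expect overlapping distributions, with the usual cell-to-cell spread from transfection. To see whether the dots prevent formation, add them before the arsenite.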